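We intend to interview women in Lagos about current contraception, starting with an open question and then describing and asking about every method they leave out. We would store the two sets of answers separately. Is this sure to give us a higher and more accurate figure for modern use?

No. At selected African sites, prompting usually adds a few percentage points and can roughly double implant and injectable reports, but labs disagree and some find no modern gain. Added reports may also be either missed use or overreporting.

Pilot it first. With consent, compare how often clinic records confirm prompt-only and volunteered implant and injectable reports. Similar rates point to real use, while much lower ones suggest overreporting. If the gain holds up, prompt everyone and publish both estimates, counting by most effective method and by any use, since the rule can change which type gains more.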